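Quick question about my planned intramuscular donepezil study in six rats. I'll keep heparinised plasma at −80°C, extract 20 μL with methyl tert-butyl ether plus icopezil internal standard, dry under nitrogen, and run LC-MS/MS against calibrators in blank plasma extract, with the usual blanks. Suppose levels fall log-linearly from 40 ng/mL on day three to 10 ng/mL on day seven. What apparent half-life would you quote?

Let's start with the slope. Going from 40 to 10 ng/mL is two halvings in four days, so we need to ask whether anything biases day three differently from day seven.

We could lose donepezil during storage, thawing or the autosampler wait. But it is a fairly stable molecule, with no ester for rat plasma esterases to attack, and we are storing it at −80°C. An equal fractional loss leaves the slope untouched. To lengthen the half-life by 10%, we would need about 12% extra loss from the day-three samples, which is implausible from four more days in the freezer or ordinary handling.

We also have calibrators made in blank extract, so they skip the extraction losses that the samples suffer. That could make our absolute concentrations somewhat low. With 80% recovery, for example, we would read 32 and 8 ng/mL, which is still a fourfold fall. Recovery is unlikely to vary much over this narrow range.

We would quote an apparent half-life of two days, or 48 hours, over days three to seven, with a rate constant of about 0.35 per day. Since rats eliminate donepezil over hours, this most likely reflects slow release from the injection site rather than systemic elimination.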